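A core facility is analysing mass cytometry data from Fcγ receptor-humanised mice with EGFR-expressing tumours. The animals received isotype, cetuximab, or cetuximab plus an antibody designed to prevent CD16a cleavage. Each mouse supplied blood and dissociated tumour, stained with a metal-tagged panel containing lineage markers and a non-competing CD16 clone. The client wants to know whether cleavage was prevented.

The metal signal counts surface receptors, so at steady state:

CD16a ≈ synthesis / (shedding rate constant + net internalisation rate constant).

Reduced shedding predicts a higher signal provided the other terms hold steady. Inside tumours, receptor engagement and cytokines may shift them, so NK cells and macrophages can lose CD16a despite effective blockade. That explanation remains unproven.

Therefore, calculate the CD16a⁺ percentage of blood NK cells, gated without CD16. Confirm that cetuximab lowers it relative to isotype, then test whether adding the blocker prevents the loss. That rescue demonstrates blockade.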